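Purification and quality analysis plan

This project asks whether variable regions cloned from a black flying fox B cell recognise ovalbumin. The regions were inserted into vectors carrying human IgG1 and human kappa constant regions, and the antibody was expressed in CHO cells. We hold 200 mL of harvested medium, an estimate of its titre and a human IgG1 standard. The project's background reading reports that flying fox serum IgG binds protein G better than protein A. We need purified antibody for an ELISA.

Most people would put this harvest straight onto the laboratory's usual protein A column, and that is the correct choice.

Resin selection needs extra thought when a recombinant antibody has constant regions from a poorly studied species and the only binding information comes from serum. Serum can contain a mixture of subclasses, so its preference may not hold for the one that was cloned. In that case, one checks the subclass and compares the resin contact residues at the CH2–CH3 junction with those of human IgG1. Here the constant regions are themselves human IgG1, which binds protein A strongly. The bat origin of the variable regions leaves that site unchanged, so no alignment or resin screen is needed.

The work will proceed as follows.

1. We will centrifuge and filter the medium, reserve a sample, and use the titre to confirm that the load is below column capacity.
2. We will equilibrate the protein A column in PBS, apply the medium and collect the flow-through.
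3. We will wash with PBS until absorbance at 280 nm returns to baseline.
4. We will elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise at once and exchange into PBS.
5. We will run the load, flow-through and eluate on a reducing gel. The product should give bands near 50 and 25 kDa. Capture will be judged from the heavy chain, because surplus free light chain can pass through normally.
6. We will measure concentration and confirm that the main size-exclusion peak lies close to that of the standard.
7. We will titrate the antibody on ovalbumin-coated and blocked, uncoated wells, detecting with an anti-human Fc secondary and including an unrelated human IgG1.

A dose-dependent signal above both controls will be taken as evidence of ovalbumin binding.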